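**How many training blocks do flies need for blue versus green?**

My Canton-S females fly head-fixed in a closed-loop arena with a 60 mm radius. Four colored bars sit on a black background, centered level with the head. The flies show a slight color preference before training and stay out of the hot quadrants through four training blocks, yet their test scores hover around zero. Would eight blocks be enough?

**Best answer:** Try raising the bars before adding blocks. Against black, flies can tell eye-level colors apart and escape the heat while retaining almost nothing. Center the bars 20° above the eye's equator. Height is radius × tan(elevation), so bars spanning +10° to +30° should run from 10.6 to 34.6 mm above the eye in your arena. Level every head under a scaled eyepiece, because upward pitch subtracts from frontal elevation. Your optimum may differ, so compare neighboring heights by heat-off preference and verify the winner with fresh flies.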